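When you overexpress a signaling adaptor to sensitize a lectin reporter, brighter cells can be worse at distinguishing doses. In U937 NF-κB–GFP cells expressing dectin-2, extra FcRγ raises maximum brightness and increases sensitivity to the ligand invertase about 50-fold. It also produces a high baseline, adds noise and nearly halves channel capacity, the information GFP can carry about dose. Choosing by brightness or EC50 alone would select the less informative line.

Culture in mannose lowers this baseline. A likely explanation is that dectin-2 recognizes glycans on the same or neighboring cells. Serum glycoproteins are another possible ligand, or excess receptor complexes could signal spontaneously, with prolonged mannose exposure dampening GFP indirectly. Whether lowering the baseline restores capacity is not established.

To investigate a high baseline, compare parental, receptor-only, adaptor-only and double-expressing cells. If parental cells are equally bright, ordinary background troubleshooting applies. Otherwise, for dectin-2, culture cells for 48 hours in 25 mM mannose, 25 mM galactose or plain medium, then read GFP and viability after a 16-hour mock stimulation. Expect mannose to reduce the baseline, without counting on complete removal. Mannose also inhibits dectin-2 responses to added ligand.

Alongside, give identically cultured parental reporters a submaximal TNF-α dose. If only mannose lowers the baseline and it spares the TNF-α response, report mannose-sensitive activity, which suggests glycan recognition without proving it. If it lowers both, test a nonbinding receptor mutant. If the baseline stays high, try less FcRγ first.

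Unstimulated wells of the same line remain the right control for asking simply whether a ligand raises GFP. Sensitization can also be harmless: in U937 dectin-2 reporters given invertase, DC-SIGN increases sensitivity without changing capacity, and MCL increases both. For other lectin–adaptor pairs or cell types, measure capacity before adopting the sensitized line.

One way is to collect about 100,000 cells by flow cytometry across nine or ten doses, including zero. Bin fluorescence and calculate mutual information as H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. Maximize this over dose probabilities to obtain capacity. To correct sampling bias, resample at several sizes N, regress capacity on 1/N and take the intercept. Randomized data should give nearly zero bits.

When you need to distinguish doses, compare lines with and without extra adaptor, and choose the one with the higher capacity.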